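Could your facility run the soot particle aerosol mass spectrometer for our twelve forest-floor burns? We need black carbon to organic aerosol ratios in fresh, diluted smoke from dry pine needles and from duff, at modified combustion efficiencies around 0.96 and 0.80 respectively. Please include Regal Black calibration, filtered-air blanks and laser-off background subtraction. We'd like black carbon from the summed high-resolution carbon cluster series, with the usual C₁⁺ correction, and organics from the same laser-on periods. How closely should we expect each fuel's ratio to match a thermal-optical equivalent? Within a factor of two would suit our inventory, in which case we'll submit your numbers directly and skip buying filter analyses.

At a combustion efficiency of 0.96, the pine needles will be mostly flaming and should produce substantial soot, for which Regal Black is a reasonable calibrant. Beam overlap and the different sensitivity to organics vaporised by the laser will shift the ratio, but agreement within a factor of two seems plausible. Duff at 0.80 will be smouldering, giving abundant organic aerosol and very little soot. There, misassigning even a small fraction of the organic signal could overwhelm the true numerator.

So I need to know whether the carbon clusters belong only to black carbon. The usual C₁⁺ correction handles organic interference at that ion by scaling from a larger cluster, normally C₃⁺, which assumes the larger cluster comes from soot. Yet smouldering can produce tarry, low-volatility material that may absorb weakly at the laser wavelength, heat or char, and yield those same clusters. The correction would then carry the error forward.

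Would the requested controls catch this? Filtered air contains no particles, and Regal Black contains no comparable tar. Laser-off subtraction can remove fragments made on the heated vaporiser, but cannot remove signal that appears only with the laser on. Dilution will not reliably evaporate such involatile material either. If, for illustration, the true ratio were 0.005 and two percent of the organic mass registered as black carbon, we would report about five times too much.

Thermal-optical analysis has its own difficulty with this smoke, because charring makes the split between organic and elemental carbon uncertain. I have no reason to expect the two methods' errors to match, though, and your inventory wants the thermal-optical equivalent.

I would run all twelve burns and submit the pine ratios as likely, though not guaranteed, to meet your tolerance. For duff, I cannot support a factor of two, and the risk is a severalfold or larger overestimate. Buy quartz-filter analyses for the duff burns, sampled from the same diluted smoke, and submit those ratios instead, converting organic carbon to organic mass and reporting an upper limit wherever elemental carbon is unresolved.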